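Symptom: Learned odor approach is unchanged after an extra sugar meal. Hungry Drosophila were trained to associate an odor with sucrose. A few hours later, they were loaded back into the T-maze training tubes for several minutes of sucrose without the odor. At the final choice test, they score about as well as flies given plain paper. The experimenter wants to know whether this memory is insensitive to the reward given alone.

Remedy: Repeat the exposure in vials like the starvation housing, because sucrose in maze tubes tends to leave memory intact. Three hours after training, give flies five minutes in 1% agar vials lined with dried sucrose paper, using plain paper for controls. Return them to sugar-free vials until testing. Add no odor, since even a novel one protects the memory. Vials also work for vial-trained flies, so a change from the training context is not the explanation. The evidence comes from one laboratory, so check any substitute container against housing vials.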